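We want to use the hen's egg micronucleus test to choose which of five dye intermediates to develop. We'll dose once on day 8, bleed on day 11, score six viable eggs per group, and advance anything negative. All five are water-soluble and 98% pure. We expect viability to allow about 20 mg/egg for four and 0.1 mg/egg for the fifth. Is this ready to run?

Best answer: One candidate gets a far smaller challenge than the others, yet passes by the same rule. When lethality holds a dose down, the test can run out of survivors before the damage becomes measurable. Your fifth intermediate could thus be genotoxic and advance precisely because it is so poisonous.

Run day 8, but change the decision rule. A negative with strong toxicity below 1 mg/egg may be false, as it is for benzo[a]pyrene, and needs a retest with one application on day 9. For unknown reasons, embryos can then tolerate about two to ten times more, which can expose a missed genotoxin, though few compounds have been examined. Dosing on three successive days has no demonstrated detection benefit. Find the range afresh, going past 1 mg/egg in your case, then test at least three doses up to the new limit, with solvent and positive controls, still bleeding on day 11.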